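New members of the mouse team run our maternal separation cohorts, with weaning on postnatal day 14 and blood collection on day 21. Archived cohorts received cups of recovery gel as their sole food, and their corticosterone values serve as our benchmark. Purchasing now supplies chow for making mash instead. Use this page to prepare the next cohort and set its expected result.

Weaning food can determine whether corticosterone rises. Low-protein, vitamin-free gel alone tends to lower weight and raise the hormone, while complete mash leaves both near normal.

1. Check the old gel's composition, because our benchmark may partly reflect malnutrition.
2. Expect little or no rise on mash. Do not merely scale down the benchmark, because the whole effect may vanish.
3. Pilot several litters per diet against normally reared controls, because the evidence is thin.
4. If you need the rise, match the gel and report combined separation and nutritional stress, since both may contribute.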